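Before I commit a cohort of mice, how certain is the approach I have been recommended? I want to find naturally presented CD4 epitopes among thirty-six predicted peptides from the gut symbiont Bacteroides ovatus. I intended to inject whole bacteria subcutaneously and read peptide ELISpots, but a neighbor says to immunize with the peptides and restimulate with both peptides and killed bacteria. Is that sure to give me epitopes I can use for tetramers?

No, it is not a guarantee, but it is the design to use. In mice given Porphyromonas gingivalis under the skin, peptide recall can overlook an epitope that T cells do see during oral colonization. That knowledge comes from a lone gingipain epitope, with no check that priming took. Whether Bacteroides behaves likewise is unsettled, so regard any blank from your original plan as undecided.

Peptide immunization expands rare specific cells without relying on the bacterium to prime them. Killed bacteria then reveal whether uptake and proteolysis generate what those cells recognize. You need that second readout because cells can respond vigorously to a peptide and ignore the organism.

Make four pools of nine. Inject each subcutaneously at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant, alongside adjuvant-only controls. On day 12, test CD4 cells separately against three-peptide subpools and killed B. ovatus. Where both respond, immunize fresh mice with that subpool and test single peptides and bacteria. Order tetramers for peptides passing both, and keep those that enrich more cells from colonized than from sham mice.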